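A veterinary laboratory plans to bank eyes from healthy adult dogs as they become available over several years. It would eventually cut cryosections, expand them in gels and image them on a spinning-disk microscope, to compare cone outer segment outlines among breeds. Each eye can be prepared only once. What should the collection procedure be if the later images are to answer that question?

Work backward from the final image. A cone's outline will reflect its original form, any injury from handling, freezing and gel processing, and the enlargement. Only uniform enlargement can be divided out, so injury has to be limited at collection.

Adult dog retina fixed for just 15 minutes in 4% paraformaldehyde (PFA) yields badly damaged, unevenly swollen outer segments on expansion. Such distortion could mask or mimic a breed difference. Normal connecting cilium widths would offer no reassurance, because they persist despite it.

The injury might come from dissection, or from membranes too weakly stabilized for the gel. With the cause undecided, fixation belongs before both steps. Give each eyecup 3 hours in 4% PFA followed by 24 hours in 2% PFA before cutting tissue from it. Outer segments then survive visibly better, and expansion remains near fourfold.

That leaves freezing. Long-fixed tissue works as 20 µm cryosections even after a decade frozen, but expect mild outer segment damage. So long-fix every eyecup, bank tissue for the broad comparison, and expand unfrozen 5 mm punches at collection for the finest shape measurements.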